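Can a sensible precaution bias a result? Evolutionary biologists often ignore the commonest genetic variants when counting adaptive changes. In DNA that doesn't recombine, this hides signs that harmful mutations were swept upward beside useful ones, so too many changes are credited to adaptation.

Analysts precipitate plasma proteins to protect their columns before measuring hormones. Some hormone is thrown away with the solids, probably still attached to protein, and recovery suffers. Each precaution removes information along with the nuisance.

**Exercise**

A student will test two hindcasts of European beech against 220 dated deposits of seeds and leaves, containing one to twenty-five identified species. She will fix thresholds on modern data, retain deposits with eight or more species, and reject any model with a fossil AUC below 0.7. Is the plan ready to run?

**Solution**

Her pass mark applies to a selected subset, and selection shifts a score whenever it favours one kind of case. Species-poor deposits correspond to the ignored variants and discarded solids. If they cluster in predicted-unsuitable terrain, they take easy true negatives with them, and she may reject a model because of her own rule.

The plan needs revising. Richness filtering can depress specificity, the true skill statistic and AUC while lifting sensitivity and precision. This is known from an antelope and only suspected for beech, so she should compare the shares of poor and rich deposits predicted suitable, for presences and absences separately. She should also drop the pass mark, score every minimum from one to eight while both classes remain plentiful, and report counts, prevalence and whether the winner changes.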